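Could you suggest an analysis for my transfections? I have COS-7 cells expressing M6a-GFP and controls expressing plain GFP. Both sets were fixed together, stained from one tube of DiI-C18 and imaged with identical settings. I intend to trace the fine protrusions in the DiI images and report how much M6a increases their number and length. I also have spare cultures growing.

A quick DiI comparison could understate the increase. The dye can fill M6a's thin tubules poorly, so identical staining loses counts and length mainly in that group.

Trace GFP instead, and replace your control with a GFP-tagged surface membrane protein that induces no tubules. If you want a common stain, combine red-tagged constructs with NBD-C6-sphingomyelin, which reaches the tips better.

Fixation can also remove or shorten protrusions. Compare tag-channel counts and lengths before and after fixing both groups, and take your measurements from living cells if either drops.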